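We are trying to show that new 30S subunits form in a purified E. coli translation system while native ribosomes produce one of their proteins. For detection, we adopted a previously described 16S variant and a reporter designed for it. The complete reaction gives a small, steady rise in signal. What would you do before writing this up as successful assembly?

A quick write-up could credit new subunits with protein that the old ones made. Native reading of such reporters varies by lab, from undetectable to around 10% of normal, so published performance may not hold for you.

First, using native ribosomes alone, measure your reporter's output as a fraction of a standard reporter's, correcting both for blanks. Keep it if it is silent. If not, try complementing both the standard strong Shine–Dalgarno sequence and the anti-Shine–Dalgarno, then repeat the measurement. Background, about 2%, is attainable. Exclusion matters in one direction only, so new subunits may translate other genes.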